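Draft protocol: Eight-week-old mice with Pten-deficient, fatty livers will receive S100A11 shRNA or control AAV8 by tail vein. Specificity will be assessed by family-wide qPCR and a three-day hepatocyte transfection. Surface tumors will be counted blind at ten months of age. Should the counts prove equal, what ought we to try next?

Comments: Neither specificity test examines protein in chronically treated tissue. A relative lost only there would escape both, and could counteract the intended effect.

Extended S100A11 silencing can partly deplete S100A10 protein, and S100A10 loss promotes tumors in fatty liver. Equal counts might therefore conceal protection. This masking is unproven, and labs disagree about S100A10's effect on fat, so check before abandoning the target.

1. Score tumor volume separately from number.
2. Measure both proteins with paralog-specific antibodies, and both mRNAs, in the same treated and control livers. This also shows whether knockdown has faded.
3. If S100A10 is reduced, add an S100A10-only knockdown of similar depth, and determine how tumors and steatosis respond.
4. Test attribution with a second shRNA, and by restoring S100A10 to control levels during S100A11 knockdown. If masking is responsible, restoration should bring the count down.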